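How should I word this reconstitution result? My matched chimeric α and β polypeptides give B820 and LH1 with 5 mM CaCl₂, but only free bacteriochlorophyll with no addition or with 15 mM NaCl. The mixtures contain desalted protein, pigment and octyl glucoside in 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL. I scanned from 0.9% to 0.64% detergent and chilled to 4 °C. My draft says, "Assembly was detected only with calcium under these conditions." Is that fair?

Spectra like yours arise when calcium lets enough pigment and polypeptide associate to produce red-shifted bands, while any complex in the other samples stays below detection. Sometimes the buffer is responsible for that contrast. An engineered pair on the edge of stability can lose its calcium-free signal once ionic strength reaches roughly 0.06 M, as it does in Tris with ordinary amounts of salt or in standard phosphate. That figure is only a rough guide, but it is the reason to make the comparison near 0.02 M.

Your recipe already does so. It contains about 14 mM Tris hydrochloride, and the free base is uncharged, giving I = ½(0.014 + 0.014) = 0.014 M. The detergent is nonionic and the protein is desalted, so your untreated sample has no excess salt to remove.

Go ahead with your sentence. Give the buffer composition, detergent concentration and temperature, and show the B820 and LH1 amounts relative to free pigment. Keep the words "under these conditions," since they state exactly what you measured.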